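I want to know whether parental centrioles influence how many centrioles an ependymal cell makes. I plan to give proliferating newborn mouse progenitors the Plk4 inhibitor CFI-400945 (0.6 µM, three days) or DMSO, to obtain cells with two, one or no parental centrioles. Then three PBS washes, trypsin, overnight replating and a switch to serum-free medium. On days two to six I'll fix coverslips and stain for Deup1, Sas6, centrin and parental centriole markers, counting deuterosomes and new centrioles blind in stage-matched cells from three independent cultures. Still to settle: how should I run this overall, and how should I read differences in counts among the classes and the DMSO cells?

The obvious reading is that similar counts in cells with two, one or no parental centrioles mean the parents are dispensable, while a graded difference means they help set the number. That requires the classes to be otherwise alike.

Could the drug leave something behind? Free inhibitor should be largely gone after washes, replating and days in fresh medium, but damage done during proliferation will remain. CFI-400945 also inhibits Aurora B, and at 0.6 µM for three days it is likely to cause failed cytokinesis in many progenitors. The resulting large, polyploid or multinucleate cells may make different numbers of deuterosomes and centrioles for that reason alone. Failed division also keeps centrioles together, whereas losing them requires successful divisions, so centriole class becomes entangled with ploidy and size. Any partial Plk4 inhibition can even add centrioles. Blinding and stage matching fix none of this, and DMSO cells don't share it.

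I would switch to the much more selective centrinone, piloting the dose for centriole loss and checking DNA content. Keep the washout and staining schedule, score mononucleate cells of normal ploidy, record cell area and use cultures as replicates. Compare classes within treated cultures, then compare treated two-centriole cells with DMSO cells to reveal lingering treatment effects.

With CFI-400945 as planned, differences in counts could not be attributed to parental centrioles, so change the inhibitor first.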